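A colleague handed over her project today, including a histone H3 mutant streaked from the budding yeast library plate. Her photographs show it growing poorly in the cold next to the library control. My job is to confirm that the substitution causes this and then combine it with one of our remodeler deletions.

Normally I'd sequence the allele and repeat the spotting, but that only retests the same stock, hidden mutations included. It could even be diploid and still mate, leaving me with dead spores that I'd blame on the remodeler. So I'll check DNA content by flow cytometry against known haploids and diploids before crossing. Above all, I'll integrate the allele into a fresh haploid, cross in the other H3-H4 deletion, and make a wild type alongside. I'll blame the substitution only if several independent haploid isolates are cold sensitive and the trait segregates with it.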